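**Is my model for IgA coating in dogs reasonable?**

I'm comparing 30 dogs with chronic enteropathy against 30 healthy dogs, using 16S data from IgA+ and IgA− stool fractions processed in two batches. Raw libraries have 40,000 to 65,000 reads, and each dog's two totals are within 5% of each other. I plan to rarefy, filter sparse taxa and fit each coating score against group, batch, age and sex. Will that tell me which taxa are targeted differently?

**Best answer:** Each score comes from two separately sequenced libraries from one animal. When one starts out much deeper than the other, the gap can affect the score even after rarefying, and the log ratio of their raw totals belongs in the model.

Your pairs already match within 5%, so that adjustment would add little. Variation in totals between dogs does not create a gap within pairs. Go ahead with score ~ group + batch + age + sex, control the false discovery rate, bootstrap your hits and check that both batches agree on direction.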